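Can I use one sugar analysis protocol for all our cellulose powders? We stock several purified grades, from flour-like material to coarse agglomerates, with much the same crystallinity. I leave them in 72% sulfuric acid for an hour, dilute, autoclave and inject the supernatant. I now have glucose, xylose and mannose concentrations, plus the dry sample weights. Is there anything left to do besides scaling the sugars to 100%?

Yes, compare them with those weights first. Some coarse, agglomerated grades resist a swell that fully opens up other powders of similar crystallinity. The undissolved part costs you glucose, and scaling makes that look like extra hemicellulose.

For each sugar, calculate polymer % = 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional recovery of its autoclaved standard). Use 0.90 for glucose and mannose and 0.88 for xylose. The sum should approach 100, and centrifuging should reveal no pellet.

For the coarse grades, ball-mill, dry, and extend the swell to four hours at room temperature, mixing occasionally. A resistant powder should give considerably more glucose with little change in xylose or mannose. Do not assume the same safety at 30 °C.

That timing has had little validation, so run both durations together with a cellulose that dissolves readily, and watch for declining xylose. If you remain several percent short, check lignin and extractives before blaming residual cellulose, and report the gap.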